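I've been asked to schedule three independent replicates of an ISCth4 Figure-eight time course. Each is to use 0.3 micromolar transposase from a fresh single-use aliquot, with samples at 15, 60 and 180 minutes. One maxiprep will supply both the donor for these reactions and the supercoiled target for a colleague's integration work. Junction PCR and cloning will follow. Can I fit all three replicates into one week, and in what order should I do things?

Activity drifting with repeated thawing would be the natural worry across a week, but every replicate gets its own aliquot.

What catches my eye is one stock serving two stages of a pathway. An enzyme's substrate preference can reverse between stages, and if I supply the wrong form, replication will simply reproduce the failure.

The supercoiled DNA that suits my colleague's integrations is a poor choice for my end joining. ISCth4 gives a clear junction band from linearized donor and none from the same plasmid supercoiled. Perhaps the supercoils interfere with bending an end into the active site, but that's untested, and the evidence is only endpoint PCR on one construct. As planned, I'd probably collect nine blanks, decide that three hours was too short, and have nothing to clone.

So the first day goes to preparing donor. I'll cut enough for all replicates once in the backbone, clear of both ends and their flanks, check it on a gel and purify it. That must happen before any transposase is added. On day two I'll run the first time course on linear donor, alongside equal supercoiled donor, a one-ended linear control and a no-protein control. I'll cut the supercoiled samples after stopping them and run the PCR that day. If the linear donor gives the expected band, replicates two and three take the next two days, again with linear donor as the main condition, and cloning starts on day five.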